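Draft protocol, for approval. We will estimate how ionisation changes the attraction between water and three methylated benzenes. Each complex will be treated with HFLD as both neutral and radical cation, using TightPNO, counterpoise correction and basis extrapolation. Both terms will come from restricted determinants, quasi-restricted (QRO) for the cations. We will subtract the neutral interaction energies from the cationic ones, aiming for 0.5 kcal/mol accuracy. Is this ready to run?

Comments: The draft applies a constraint to every term, although only one requires it, and then takes a difference. A uniform treatment cancels errors only if it affects both sides alike. An error peculiar to one side survives the subtraction.

The cations are that side. Taking their Hartree–Fock term from QROs typically leaves errors near 1 kcal/mol, possibly from neglecting spin polarization, and the closed-shell neutrals cannot be relied on to offset this. The direction is not established, so the effect of ionisation could be overstated or understated by more than your tolerance.

Only dispersion needs the restricted determinant. Unrestricted Hartree–Fock (UHF) is the better default for the cations' reference energy, and its weakness in MP2 does not extend to HFLD. Please revise as follows.

1. Run UHF on each cationic complex and its fragments, and form the counterpoise-corrected interaction energy from the UHF energies.
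2. Add the dispersion energy calculated with QROs.
3. Record ⟨S²⟩ for each cation and cationic complex, treating a deviation above about 0.2 as a warning.
4. Only if contamination is strong, also compute QRO and restricted open-shell totals, and resolve disagreements with DLPNO-CCSD(T).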